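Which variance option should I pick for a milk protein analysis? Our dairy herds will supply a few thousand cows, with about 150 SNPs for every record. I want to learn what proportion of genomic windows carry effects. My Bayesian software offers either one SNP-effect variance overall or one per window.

Pick one overall, since per-window variances strand the proportion near its starting value. But test it: at your density, on simulated cattle traits with common causal variants, it includes almost every window, presumably by absorbing noise.

Generate traits with known proportions from your cows' genotypes, keeping your record count. Run chains from 0.04 and 0.4 on the complete panel and on an evenly spaced twelfth of it. A complete panel that recovers the truth needs no workaround. Otherwise, borrowing the reduced panel's estimate may help. Provided that panel passes, estimate there and hold the value fixed in the complete run.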